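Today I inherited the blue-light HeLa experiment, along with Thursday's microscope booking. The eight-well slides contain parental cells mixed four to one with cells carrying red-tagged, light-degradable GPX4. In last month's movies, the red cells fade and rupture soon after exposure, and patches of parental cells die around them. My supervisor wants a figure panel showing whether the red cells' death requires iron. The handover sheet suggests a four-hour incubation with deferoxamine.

Those four hours are unlikely to buy me anything. Deferoxamine enters cells so poorly that, with this abrupt trigger, it can spare the parental patches and still let the red cells rupture. The panel should rest on 2,2′-bipyridyl, which can get to intracellular iron.

I'll make it at 15.6 mg/mL in DMSO, dilute 1:1000 to 100 µM, and leave it on from about 45 minutes before exposure. Comparison wells get 0.1% DMSO or 100 µM deferoxamine. Reports on this contrast are sparse and conflicting, so I want to see it myself. Another well gets 4 µM ferrostatin-1 beforehand, as bipyridyl binds more than iron.

Before Thursday, I'll test bipyridyl tolerance without light. On the day, I'll map the red cells before they fade, illuminate a no-degron control, and confirm that GPX4 still goes away in chelated wells.

The figure will show percent death over time and area under the curve for each population. If bipyridyl saves the red cells, I can argue for iron dependence even if deferoxamine fails.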